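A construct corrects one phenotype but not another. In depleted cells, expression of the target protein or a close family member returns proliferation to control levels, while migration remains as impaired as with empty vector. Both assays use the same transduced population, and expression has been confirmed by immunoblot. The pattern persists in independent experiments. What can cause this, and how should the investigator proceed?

Most likely, the two phenotypes need different amounts or forms of the protein, or the migration defect is off-target. Rescuing proliferation validates only that phenotype.

- Expression may be too low or too high, since migration can have a narrow dose window. Compare with endogenous protein, check individual cells by immunofluorescence, and titrate with an inducible promoter.
- The depletion reagent may impair migration through another gene. Test two independent reagents or CRISPRi.
- The construct may lack a needed function. A tag can disrupt localization, one cDNA supplies only one isoform, and a family member may share only the growth function. Try the untagged, depletion-resistant target in the isoforms those cells express. If the family member is tagged, retest it untagged at matched expression before concluding that it cannot substitute. Do this even if the fusion rescues migration in its own knockdown, since a tag may leave enough activity for a protein's usual job but too little for its relative's.
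- Prolonged depletion may cause a slowly reversing change in cell state. Express the construct before depleting.

Start with the independent reagents, because they best divide the possibilities. If comparable depletion leaves migration intact, the original defect is probably off-target, which can be confirmed by showing that the original reagent still slows knockout cells. If the defect reproduces, work through dose, construct and timing. Include control cells expressing the construct to see whether overexpression itself impairs movement, and use single-cell tracking to separate motility from growth.

If rescue still fails, an endogenous degron with washout tests reversibility while preserving native regulation.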